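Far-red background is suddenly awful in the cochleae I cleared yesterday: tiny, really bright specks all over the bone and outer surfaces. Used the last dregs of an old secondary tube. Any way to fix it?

Those are almost certainly secondary antibody aggregates from the bottom of the old tube. They rarely wash out completely, so I'd try to rescue the images first.

- If the specks are only on the surface, mask them or filter them by size and brightness. Set exposure on your structure of interest and let the specks saturate, provided they don't bleed into it.
- If they obscure the view, gently brush or peel the outer surface under clearing medium, then move the cochlea to a fresh vial.
- If they're inside too, take one back through your dehydration series to buffer, wash for two or three days at 37 °C in PBS with 0.2% Triton, and reclear. Expect only partial improvement, and stain spares if that isn't enough.

To confirm, look at 488 or another channel without that dye. Aggregates should be bright only in far-red, whereas specks in every channel suggest dust or precipitate, which calls for fresh, filtered solutions.

For the next batch, use a new tube, spin it at 15,000 g or so for 10 minutes at 4 °C, and pipette from the top. Passing the diluted antibody through a low-binding 0.22 micron filter catches most of what remains.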